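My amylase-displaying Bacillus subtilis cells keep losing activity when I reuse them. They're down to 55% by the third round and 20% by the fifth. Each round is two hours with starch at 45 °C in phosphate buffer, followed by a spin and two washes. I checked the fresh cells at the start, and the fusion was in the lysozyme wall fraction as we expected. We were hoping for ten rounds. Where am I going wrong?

Most likely your cells are autolysing and shedding the enzyme. B. subtilis readily digests its own wall in warm buffer with little nutrition, so correct localisation at the start won't guarantee retention. Next come cleavage by its proteases, cell loss during washing, and inactivation of the amylase, since phosphate ties up the calcium many amylases need.

Run three rounds, recording OD600 and keeping cells, supernatants and washes for activity assays and a blot. Use a dyed starch substrate to avoid interference from carried-over sugars. Falling OD during incubation indicates lysis, whereas a drop across washes indicates handling losses. Smaller fragments in the supernatant suggest proteolysis, and intact fusion remaining on less active cells suggests inactivation. If intact fusion escapes without lysis, check the anchor, since a lysozyme fraction also contains noncovalently held protein. For a sortase anchor, similar fractionation and leakage with a sorting-motif mutant would suggest poor anchoring.

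Alongside that, try 50 mM MOPS at pH 6.5 to 7 with 2 mM calcium chloride and 10 mM magnesium chloride, at 37 °C, with just one wash. Calcium stabilises the enzyme and magnesium helps restrain autolysis. Spin longer if the pellets are loose.

If lysis persists, move to a lytC lytD mutant. For clipping, use a protease-deficient host lacking WprA, such as WB800, though these strains can lyse more readily. The fallback for reaching ten rounds is crosslinking the cells with about 0.1% glutaraldehyde for 30 minutes and quenching with Tris, which trades some initial activity for better retention.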